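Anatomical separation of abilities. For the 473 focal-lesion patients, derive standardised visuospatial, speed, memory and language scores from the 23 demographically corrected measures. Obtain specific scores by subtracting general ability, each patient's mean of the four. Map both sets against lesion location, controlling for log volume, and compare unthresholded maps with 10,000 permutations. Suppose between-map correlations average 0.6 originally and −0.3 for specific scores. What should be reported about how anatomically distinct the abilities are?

I notice that subtracting each patient's mean forces the four specific scores to sum to zero. With the same linear lesion model for each, their effect maps also sum to zero at every voxel. Four maps with similar variance must then have an average pairwise correlation near −1/3, whether they contain distinct anatomy or only noise. The observed −0.3 is almost exactly that value.

Could the permutations rescue it? Shuffling patients' scores together preserves the constraint, so that null would also centre near −1/3. Shuffling each score separately would break it and make the artefact look significant. Controlling for volume changes neither outcome.

I also hesitate to read 0.6 as purely shared anatomy, because correlated test scores and lesions that span vascular territories both make maps resemble each other.

I would report that the original maps overlap substantially, and that the fall to −0.3 is expected from the subtraction and gives no evidence of anatomical separation. Distinct anatomy may still exist. To establish it, I would test direct between-domain contrasts against lesion location with corrected permutation thresholds, or ask whether lesion location predicts patients' relative strengths and weaknesses in held-out data.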